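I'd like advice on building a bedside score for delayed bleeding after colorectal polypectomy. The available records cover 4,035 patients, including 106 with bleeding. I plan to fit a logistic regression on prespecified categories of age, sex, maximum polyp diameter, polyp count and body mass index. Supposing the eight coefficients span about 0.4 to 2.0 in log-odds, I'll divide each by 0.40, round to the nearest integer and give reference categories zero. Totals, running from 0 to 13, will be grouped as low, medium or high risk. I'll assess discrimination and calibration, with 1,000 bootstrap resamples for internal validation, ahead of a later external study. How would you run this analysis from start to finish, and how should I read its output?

Your 106 bleeds give an overall risk of 2.6% and about 13 events per coefficient. Overfitting is worth considering, but with eight prespecified terms it should be modest, and your bootstrap will estimate it. Rounding is also unlikely to matter much. Each coefficient moves by at most 0.2 log-odds, against a total score range of about 5.2, so little discrimination should be lost.

I would first fix the bleeding definition and follow-up window, confirm one record per patient, and tabulate events and missing values by category, imputing if needed. Fit the model with all five predictors retained, then convert the coefficients to points, which will run from 1 to 5. Regress bleeding on the total to obtain a predicted risk for each score. Choose the three bands by risks that would change management, rather than searching for the best separation.

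In each of the 1,000 resamples, repeat the fitting, point assignment and any data-driven cutoff choice. Evaluate that score in both the resample and the original data, and subtract the average difference from your apparent performance. Report the corrected C-statistic and calibration slope, with a calibration plot, for both the full model and the score. Add patient numbers, bleeds and risks with confidence intervals for each band.

Your plan is sound as it stands. Read each point as multiplying the odds by about 1.5, and five points by about 7.4, without treating the weights as causal effects. The C-statistic is the chance that a patient who bleeds outranks one who does not. A corrected slope of roughly 0.9 would indicate mild overfitting, which you can address by shrinking the coefficients and re-estimating the intercept. Expect imprecise risks at the highest scores, and expect most high-risk patients not to bleed. Finally, freeze the points, bands and risk table for the external study, and describe the score as internally validated until then.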